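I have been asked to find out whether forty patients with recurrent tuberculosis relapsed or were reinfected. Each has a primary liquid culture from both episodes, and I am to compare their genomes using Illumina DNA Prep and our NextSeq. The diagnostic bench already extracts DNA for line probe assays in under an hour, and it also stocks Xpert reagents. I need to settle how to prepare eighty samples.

Sequencing reads arise when a transposase tags double-stranded DNA. Our bench kit, GenoLyse, is alkaline and separates strands, so my instinct is to budget over eight hours per batch for CTAB extraction. That instinct misleads me, because purified GenoLyse extracts can sequence comparably. Enough usable DNA evidently survives or re-forms, although the mechanism is unsettled.

I will pilot it on heat-inactivated, saline-washed, DNase-treated cells, extending the 95°C step to ten minutes. After ten minutes at 21,000 × g, I will combine 190 µL of supernatant with 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol. That needs an hour at −20°C, a ten-minute spin at 4°C, a 70% ethanol wash and drying. I will redissolve it in 20 µL of water and clean it with an equal volume of AMPure XP beads.

Xpert buffer is out, since its extracts can measure high yet fail library preparation. I will screen with a roughly 600 bp mycobacterial PCR, then judge libraries, mapping and depth. Evidence is limited, so my pilot must include sparse cultures.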